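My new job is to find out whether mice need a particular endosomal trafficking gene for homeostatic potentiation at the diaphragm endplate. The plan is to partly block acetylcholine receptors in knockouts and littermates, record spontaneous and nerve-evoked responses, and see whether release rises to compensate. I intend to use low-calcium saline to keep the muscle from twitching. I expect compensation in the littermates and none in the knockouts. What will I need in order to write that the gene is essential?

I will need a second calcium concentration. In fly larvae, Pi3K68D mutants show no potentiation at 0.3–0.5 mM calcium but compensate fully at 1.5 mM. They still induce the response, and the recording calcium decides whether it is expressed. That is known for one endosomal pathway in flies, so for my mice it is a reason to check. Low-calcium recordings would look the same whether potentiation was absent or merely calcium-sensitive.

I will record both genotypes, with and without receptor blocker, in my low-calcium saline and at a calcium level physiological for mouse. Magnesium and recording method must match throughout, or I could not credit any recovery to calcium. I will therefore use voltage clamp in every group, which also avoids nonlinear summation, and prevent contraction the same way in each.

Quantal content is mean evoked amplitude over mean miniature amplitude, compared between treated and untreated fibers within each genotype and saline. If the knockouts recover, I will report a calcium-sensitive defect. I will write "essential" only if they fail at both stated concentrations while littermates compensate.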